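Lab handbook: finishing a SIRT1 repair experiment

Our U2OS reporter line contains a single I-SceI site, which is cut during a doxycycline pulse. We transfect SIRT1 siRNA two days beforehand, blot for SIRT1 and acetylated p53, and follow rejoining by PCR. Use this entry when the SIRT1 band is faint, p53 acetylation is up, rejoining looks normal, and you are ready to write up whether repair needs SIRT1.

Find out whether SIRT1 still reaches the break. Both blots describe the whole cell, and a faint band may represent ample enzyme for one site.

1. Harvest before doxycycline, at washout, and about 4, 16 and 24 hours later, because one early sample would miss delayed arrival. Adjust these times using cells given non-targeting siRNA, as transfection may shift recruitment.
2. Split each harvest for blots, cutting and repair PCR, and chromatin, so that all readouts describe the same cells. Confirm comparable cutting.
3. Immunoprecipitate with SIRT1, H4K16ac, total H4 and IgG antibodies. Amplify beside the cut, so broken molecules count, and at a distant control locus.
4. Subtract IgG from each percent input. Divide knockdown SIRT1 by control SIRT1 wherever the control is clearly above background. This estimates how much remains locally.
5. Follow H4K16ac divided by H4, because falling acetylation alongside late SIRT1 binding suggests working enzyme.
6. Write "dispensable" only if binding stays near background and acetylation stays elevated. Otherwise write "unchanged at the depletion achieved, requirement unresolved" and repeat the checks in a knockout.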